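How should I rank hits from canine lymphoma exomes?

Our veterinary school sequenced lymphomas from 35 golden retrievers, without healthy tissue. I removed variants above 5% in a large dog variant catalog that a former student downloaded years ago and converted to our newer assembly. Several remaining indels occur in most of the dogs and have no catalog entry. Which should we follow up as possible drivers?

Most people would start with the most recurrent, but those could be ordinary breed polymorphisms. An old, converted catalog can omit very common alleles, so an absent entry does not mean rare.

Normalize your calls and reannotate against current canine exome, genome and golden retriever resources, wherever available. Keep missing distinct from zero, and remove variants above 5% in any source before ranking. The size of the effect in dogs is uncertain, so compare old and new removal counts on identical calls. Confirm finalists using healthy tissue from the same dogs.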